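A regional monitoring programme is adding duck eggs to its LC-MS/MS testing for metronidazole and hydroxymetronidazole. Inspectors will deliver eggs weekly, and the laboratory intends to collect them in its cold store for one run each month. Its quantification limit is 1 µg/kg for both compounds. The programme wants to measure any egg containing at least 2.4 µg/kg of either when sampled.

Question 1. Will this arrangement meet the aim?

It may not. In hen eggs, expect a month at 4 °C to remove roughly 60% of metronidazole and 75% of hydroxymetronidazole. Multiplying 2.4 by 0.40 and 0.25 predicts 0.96 and 0.60 µg/kg, both below the limit. Internal standards added during extraction cannot account for what has already gone.

Question 2. What should change?

Above all, staff should homogenise eggs on receipt and immediately freeze single-use aliquots at −20 °C, which preserves both residues in hen eggs for a month. Failing that, they need a more sensitive preparation and validated, matrix-matched calibration extending from below 0.60 µg/kg to above the highest expected starting level. Reports should state storage time and temperature.

Question 3. Do those fractions apply to ducks?

That needs checking, as the evidence is slender even for hens. Before routine testing begins, assay egg from dosed ducks, store aliquots at both temperatures, and reassay replicates against fresh standards. Divide stored by initial concentrations to find retention. The borrowed fractions guide planning but cannot correct reported values.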